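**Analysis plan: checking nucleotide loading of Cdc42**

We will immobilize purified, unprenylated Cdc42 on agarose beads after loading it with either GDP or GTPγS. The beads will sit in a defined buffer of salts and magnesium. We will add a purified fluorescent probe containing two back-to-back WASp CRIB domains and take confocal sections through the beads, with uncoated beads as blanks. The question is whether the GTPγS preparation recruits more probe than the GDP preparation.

Use the two-domain probe as planned, and compare rim fluorescence between the preparations.

This arrangement causes trouble as a relocation sensor in HeLa cells expressing a recruitable Cdc42 activator, where it sits on the plasma membrane ahead of stimulation. For that job, one CRIB on dimericTomato is preferred. The cause may be lipid binding or Cdc42 that is already active in the cell. Our beads carry no membrane, and any active Cdc42 on them is exactly what we intend to measure, so neither explanation gives a reason to rebuild the probe.

We will match the amount of Cdc42 per bead, the probe concentration, the incubation time and the imaging settings across conditions. For each bead, we will measure mean rim intensity at the equator and subtract the mean value for uncoated beads. Beads will be averaged within each independent loading reaction, which will be the unit of replication.

We will report the GTPγS minus GDP difference with its confidence interval, and take a clearly positive difference as evidence that loading produced active Cdc42.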